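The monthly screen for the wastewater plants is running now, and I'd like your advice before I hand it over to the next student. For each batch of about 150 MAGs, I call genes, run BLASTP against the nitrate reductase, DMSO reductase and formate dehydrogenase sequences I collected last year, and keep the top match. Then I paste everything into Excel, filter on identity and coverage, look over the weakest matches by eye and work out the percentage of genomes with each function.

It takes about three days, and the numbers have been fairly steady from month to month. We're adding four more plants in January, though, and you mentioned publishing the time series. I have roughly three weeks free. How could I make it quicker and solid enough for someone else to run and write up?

I'd turn it into a Snakemake workflow, but fix the references first. With only three target families, related proteins get forced into one of them. In particular, the common complex I subunit NuoG can pass as formate dehydrogenase, and steady monthly numbers wouldn't reveal that.

- In week one, add labelled decoys, including NuoG, biotin sulfoxide reductase and other MopB families. Compare one old batch with KofamScan, and check whether your formate dehydrogenase hits sit in nuo operons. Separate NarG from the nitrite oxidiser enzyme NxrA using a tree and taxonomy.
- In week two, script Prodigal, DIAMOND in very sensitive mode, filtering and summary tables. Search the contigs too, since Prodigal truncates selenoproteins. Start with 70% coverage of both sequences and a 10% bit score lead over the next family, then tune on checked examples. NuoG can slip past decoys, so automatically align every formate dehydrogenase hit and require the metal-binding cysteine or selenocysteine it lacks (position 140 in E. coli FdhF). Keep that rule to this family, since ligands vary. Only close calls and unclear alignments should need inspection, so a batch should take hours.
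- In week three, rerun every previous month with fixed software and reference versions. Have the student run a small test batch using only your README.

If nobody will maintain the references, use KofamScan as the main caller and keep the ligand test, though nitrate and DMSO reductase calls will still need checking.

For publication, apply one CheckM2 cutoff throughout, dereplicate, and map reads to report abundance alongside genome percentages, since MAG recovery varies between months. Give percentages with and without unresolved hits.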